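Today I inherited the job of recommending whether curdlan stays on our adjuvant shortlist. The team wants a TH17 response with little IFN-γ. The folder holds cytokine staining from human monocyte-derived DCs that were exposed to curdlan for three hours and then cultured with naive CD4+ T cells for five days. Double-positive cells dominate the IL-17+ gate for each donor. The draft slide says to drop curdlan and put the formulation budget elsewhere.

The recommendation depends on whether those double positives reflect curdlan or our three-hour schedule. After dectin-1 engagement, DCs must make IFN-β and then integrin β8 before αvβ8 and MMP14 can activate TGF-β. The integrin only appears at around eight hours. Our T cells probably started without their brake on IFN-γ, which five days of culture would not repair. Consistent donors are no comfort, since all followed one schedule. We could be discarding exactly what we want.

I need the following before deciding.

1. Above all, I'll compare 3 h with 48 h priming using matched donors and unstimulated controls. Each gets naive T cells 1:1, five days of culture and restimulation.
2. I'll put active TGF-β1 at 20 ng/ml into additional 3 h co-cultures. If I'm right, co-producers should drop to about a fifth of IL-17+ cells.
3. Conversely, I'll block TGF-β receptor II with 5 µg/ml antibody in additional 48 h co-cultures, expecting co-producers to regain the majority.
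4. I'll track active TGF-β with reporter cells throughout priming and when T cells go in. Our acid-treatment ELISA would show only the unchanging total.
5. I'll tabulate both overall IL-17+ frequency and double positives divided by all IL-17+ cells, because a steady total can conceal a switch.
6. I'll sort IL-17+ cells and weigh IL10, MAF and PTGDS against the pathogenic signature of IFNG, TBX21, IL1R1 and CXCL3.

If long priming and TGF-β1 each reverse the phenotype, the slide's argument fails and curdlan stays. If co-production persists, I'll look for blocked type I interferon signaling or excess IFN-β before rejecting it, as either prevents TGF-β activation.

The evidence for these timings is narrow, so our reporter curve must confirm that 48 h suffices. None of this establishes safety in vivo. Today's slide will read: "Decision pending, as only 3 h priming has been tested."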